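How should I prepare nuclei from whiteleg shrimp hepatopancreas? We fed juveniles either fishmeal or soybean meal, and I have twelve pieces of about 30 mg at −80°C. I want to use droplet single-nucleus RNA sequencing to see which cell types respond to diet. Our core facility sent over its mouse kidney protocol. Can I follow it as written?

Leave out any detergent and lysis incubation. Thawing in buffer already frees these nuclei, so the customary Tween-20 attacks them directly and can ruin them.

Drop each frozen piece into 1 mL of ice-cold 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Mince for one minute, pipette for another, and strain through 40 µm and then 20 µm mesh before washing with RNase inhibitor present. The evidence is only qualitative, so stain a practice preparation first and look for smooth, intact nuclei.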